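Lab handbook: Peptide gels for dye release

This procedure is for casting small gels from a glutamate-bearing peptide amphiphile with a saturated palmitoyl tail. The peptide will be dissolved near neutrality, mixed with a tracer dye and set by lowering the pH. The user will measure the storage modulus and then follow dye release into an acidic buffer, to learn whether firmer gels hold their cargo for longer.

1. Confirm the tail on the vial label. Acidifying deserves caution when a diacetylene tail is to be polymerized by UV, because one glutamate-bearing amphiphile of that type reacts less at pH 5 than at pH 7 and gives PEG composites about half as stiff. A palmitoyl tail has no diacetylene, so there is no such reaction to protect.

2. Dissolve the peptide in water, adding just enough dilute NaOH to clear it. Charged glutamates help it disperse.

3. Mix in the dye while the solution still flows, so that every gel receives an even load.

4. Lower the pH gradually, for example with glucono-delta-lactone, and cast immediately. Protonation reduces repulsion and lets the fibers form a network, while slow acidification helps avoid lumps.

5. Allow the same setting time for every gel, and record its final pH, since both can affect the modulus.

6. Measure the modulus on one set of gels and release on a matching set. Use acid gelation as the standard preparation for both.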